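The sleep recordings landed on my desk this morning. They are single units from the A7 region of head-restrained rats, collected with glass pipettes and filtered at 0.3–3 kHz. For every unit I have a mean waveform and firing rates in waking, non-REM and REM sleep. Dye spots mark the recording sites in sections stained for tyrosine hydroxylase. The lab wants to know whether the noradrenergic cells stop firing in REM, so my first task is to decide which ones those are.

Picking wide spikes would admit slow ordinary ones, and demanding a notch could lose most of my targets. What I need is a trough that comes late for its first phase. With the peak upward, I will measure from onset to the post-peak zero crossing (D2) and from onset to the trough (D3). Cells with D3/D2 above about 1.7 become candidates, and I will call them putative noradrenergic if their sites lie among stained neurons. That cutoff lacks independent validation, so I will look for a gap in my histogram before opening the sleep data.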